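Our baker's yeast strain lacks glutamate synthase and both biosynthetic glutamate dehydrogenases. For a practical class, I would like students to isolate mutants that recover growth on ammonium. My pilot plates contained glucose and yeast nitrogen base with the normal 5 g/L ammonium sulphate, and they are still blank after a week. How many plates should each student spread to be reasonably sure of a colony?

Change the medium before ordering more plates. A degradative enzyme recruited to make glutamate may need far more ammonium than the enzymes you removed, so useful mutants could already be sitting on your agar, unable to grow.

Prepare plates at one, two and five times your present ammonium level, extending to the highest level wild-type yeast tolerates. Spread equal numbers of washed cells without glutamate and watch them for eight days or longer. Give the class whichever recipe yields colonies. This reasoning comes from a bacterial bypass, so pilot the series in your yeast first.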